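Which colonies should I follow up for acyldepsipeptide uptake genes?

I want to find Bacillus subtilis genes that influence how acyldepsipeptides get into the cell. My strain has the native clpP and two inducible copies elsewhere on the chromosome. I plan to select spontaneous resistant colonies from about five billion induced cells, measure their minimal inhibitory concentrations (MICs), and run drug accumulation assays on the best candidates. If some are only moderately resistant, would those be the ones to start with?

**Best answer**

Genotype their clpP copies before spending anything on accumulation assays. Moderate resistance is just what a mutation in one of your added copies looks like.

You might expect three copies to make target mutants vanishingly rare. In an engineered B. subtilis strain of this design, however, resistant colonies still arise at roughly one per million cells, much as with a single copy, and only one copy is mutated in each. The likely explanation is that faulty subunits tie up normal ones in inactive complexes. Your five billion cells could therefore give some five thousand colonies without revealing anything about uptake.

I would work in this order.

1. Measure the MICs of the parent and the induced three-copy strain.
2. Run a small selection on independent cultures of both, side by side, at the same multiple of each MIC. Plate dilutions without drug for viable counts. If resistant colonies per viable cell are similar, the extra genes are not masking target mutations.
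3. Compare ClpP levels with and without inducer, both in the presence and absence of drug. Use the exposed samples to judge dosage. The drug induces the native copy until it far outproduces the added pair, however good their expression looks beforehand.
4. Purify resistant colonies and sort them by MIC. Native-copy mutants are highly resistant, and added-copy mutants have much lower MICs that still far exceed the parent's.
5. In isolates from every class, sequence each clpP copy and its promoter, using primers that distinguish the three locations. Do this for each isolate you intend to pursue.

It is not settled that a small share of mutant subunits can cause resistance unaided, so added-copy mutants might carry other contributing changes. Keep them in the freezer, and spend your genome sequencing and uptake assays first on resistant isolates with all three loci intact.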